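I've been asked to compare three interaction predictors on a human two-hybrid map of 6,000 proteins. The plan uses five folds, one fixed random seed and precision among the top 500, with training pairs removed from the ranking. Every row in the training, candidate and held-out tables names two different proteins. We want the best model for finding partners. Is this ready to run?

I'm about to rank methods on one number, so could something besides skill raise it? A method with more of an incidental advantage collects undue credit. In brain imaging, a smoother confined by anatomy can win just because it averages fewer voxels, when the score penalises averaging.

The equivalent for me would be a taste for self-pairs. They are positive so much more often that a model scoring the matrix diagonal can lead, even in fresh assays, while discovering hardly any partners.

But it has to be able to nominate those pairs and be rewarded for them. My tables exclude them at every stage, so each hit already joins one protein to another. I'll run the five folds as written and compare precision in the top 500.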